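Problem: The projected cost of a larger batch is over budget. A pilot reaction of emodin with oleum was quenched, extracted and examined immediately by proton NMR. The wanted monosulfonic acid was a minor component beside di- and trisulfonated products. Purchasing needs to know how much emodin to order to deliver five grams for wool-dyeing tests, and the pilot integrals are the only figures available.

An order based on those integrals would be too large, because it counts convertible material as waste. Outside oleum, both di- and trisulfonated emodin revert to a single monosulfonic acid, so no allowance for a lasting disulfonated fraction is needed. Repeat the pilot, stirring the still-acidic crude in acetonitrile/hexane at room temperature until NMR of all phases shows no polysulfonated material, normally around three hours. Purify and weigh it, expecting roughly three quarters of theory. Divide the moles of product required by your own fractional yield to get the moles of emodin to buy.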